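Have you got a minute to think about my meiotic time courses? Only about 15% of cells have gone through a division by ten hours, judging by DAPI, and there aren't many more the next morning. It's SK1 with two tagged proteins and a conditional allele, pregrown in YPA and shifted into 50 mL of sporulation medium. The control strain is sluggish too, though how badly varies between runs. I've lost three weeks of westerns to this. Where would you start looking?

I'd start with aeration, since a variably sluggish control points to culture conditions. Put your 50 mL in a 500 mL or 1 L baffled flask, loosely capped, at 250 rpm and 30 °C.

Next comes the preculture. Take fresh cells from the freezer via glycerol plates to exclude petites, grow for 24 hours in YPD, then inoculate well aerated YPA at OD600 0.3 for about 14 to 16 hours. Shift only when at least 80% are unbudded, washing and resuspending at about OD 1.9 in fresh 0.3% potassium acetate with 0.02% raffinose and any required supplements.

Before more westerns, compare old and new conditions by DAPI alone, including untagged SK1. Most cells should divide by eight hours. If only untagged SK1 recovers, test the tags and conditional allele separately.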